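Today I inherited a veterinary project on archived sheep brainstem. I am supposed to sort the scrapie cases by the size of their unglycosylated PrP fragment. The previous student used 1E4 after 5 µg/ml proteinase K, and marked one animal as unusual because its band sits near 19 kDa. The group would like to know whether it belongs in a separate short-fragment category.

The enzyme dose bothers me. In human brain probed with 1E4, 5–10 µg/ml can yield a 19 kDa band from type 1 PrP^Sc, whose 21 kDa band takes over only above roughly 25 µg/ml. Protease-sensitive abnormal PrP can produce that low band too. A lighter digest can thus give a smaller apparent fragment. The human evidence is slim, and I do not know whether sheep behave alike, so I must check before classifying this animal.

My plan is to incubate matched aliquots with 0, 5, 10, 25, 50 and 100 µg/ml at 37 °C for one hour. Characterized long-fragment, short-fragment and uninfected sheep samples will go through the same treatment. The duplicate blot needs an antibody against the ovine PrP core, because 3F4 is unsuitable for sheep.

I will compare sizes only where the references separate properly and uninfected tissue is blank. A low band surviving there with both antibodies would justify the category. One that shifts upward or disappears would not. For now, I will record the size and conditions and leave the animal unclassified.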